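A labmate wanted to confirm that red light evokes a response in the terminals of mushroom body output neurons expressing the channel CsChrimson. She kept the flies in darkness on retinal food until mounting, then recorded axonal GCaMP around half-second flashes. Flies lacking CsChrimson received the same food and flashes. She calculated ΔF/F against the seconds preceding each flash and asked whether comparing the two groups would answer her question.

Yes, her comparison is appropriate. Terminal calcium deserves suspicion when an introduced channel has been altering a neuron's electrical behaviour for days. With NaChBac in Kenyon cells, for example, axonal and dendritic responses can regain their usual size despite very little spiking. Validating that kind of manipulation calls for current injections and spike counts at the age of behavioural testing, with somatic imaging as second choice.

Her flies lived in the dark, and CsChrimson needs light to open. Although the protein was present beforehand, the stimulation began on the microscope and lasted half a second. The cells had no sustained drive to compensate for, and each response is measured against the same terminals moments earlier.

She should carry on with her analysis. After discarding frames contaminated by the flash, she can average ΔF/F within a fixed window, combine trials into one value per fly, and compare genotypes. A rise that follows the flash and exceeds the control response would show that stimulating the channel activates those terminals.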